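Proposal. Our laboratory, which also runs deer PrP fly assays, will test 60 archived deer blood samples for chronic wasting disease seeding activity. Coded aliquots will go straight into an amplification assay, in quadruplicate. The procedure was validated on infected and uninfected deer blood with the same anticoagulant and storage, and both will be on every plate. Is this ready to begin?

Review. Seeking seeds in a blood experiment brings a known failure to mind. A test established with one material can stay silent with another. PrP flies fed infected brain yield RT-QuIC seeding, whereas those fed infected blood lose climbing ability and die early without it, for reasons still unsettled. Their samples have to be called by phenotype.

To fall into that error, one must trust a readout on the strength of a different sample type. Nothing is borrowed here. The assay was validated on matching blood, and no fly stands between donor and plate. The failure in fly heads doesn't disqualify amplification from blood itself, so I recommend proceeding with the stated replicates and controls.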